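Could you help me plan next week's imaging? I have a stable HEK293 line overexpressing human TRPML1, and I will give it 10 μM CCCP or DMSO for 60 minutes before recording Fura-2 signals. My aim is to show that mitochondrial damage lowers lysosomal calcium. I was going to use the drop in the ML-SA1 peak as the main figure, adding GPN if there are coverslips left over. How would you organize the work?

Use GPN as your measure of content, and plan for the ML-SA1 peak to rise. Oxidants generated during CCCP treatment persistently favor TRPML1 opening. The resulting leak can lower the store while the sensitized channels release what remains faster, even in an overexpressing line. ML-SA1 alone could therefore make depleted lysosomes look fuller.

1. Titrate ML-SA1 on DMSO-treated cells and choose a dose well short of saturation.
2. Assign sister coverslips to either GPN or ML-SA1, recording in Ca²⁺-free buffer containing 1 mM EGTA.
3. Calculate CCCP/DMSO for each probe from baseline-subtracted peaks.
4. Interpret the pair. A low GPN ratio with a high agonist ratio points to sensitization with ongoing leak. Two low ratios suggest depletion without excluding sensitization. An isolated agonist decrease suggests inhibited or fewer channels.
5. Look for increased basal current by whole-endolysosome patch clamp, and check that 5 mM N-acetylcysteine largely prevents it. That control is established for currents, so verify it separately for your imaging.

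Word the depletion claim cautiously, because GPN can also mobilize ER calcium.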